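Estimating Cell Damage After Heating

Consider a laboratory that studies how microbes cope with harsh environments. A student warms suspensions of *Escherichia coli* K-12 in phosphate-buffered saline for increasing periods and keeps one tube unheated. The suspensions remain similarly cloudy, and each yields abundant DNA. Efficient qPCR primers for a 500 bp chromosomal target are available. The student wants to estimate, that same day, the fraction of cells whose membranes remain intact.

Use ordinary propidium monoazide (PMA) qPCR directly in the existing buffer. Untreated qPCR counts DNA from intact and damaged cells alike. PMA enters damaged cells and, once illuminated, prevents their DNA from amplifying.

Special preparation becomes necessary with *Halobacterium* in brine, where molar salt weakens the dye and a protein S-layer apparently restricts entry. Those cells are moved into 2 M NaCl with 15% sucrose, converted to spheroplasts with EDTA, and assayed with a long amplicon. Here the sample is K-12 in roughly 0.15 M salt, with no S-layer, so neither obstacle exists. EDTA would destabilize its outer membrane and could distort the measurement.

The standard procedure is as follows.

1. Include unheated cells and a thoroughly heat-killed control, confirming membrane damage in the latter by microscopy with a live/dead stain.
2. Divide every suspension into two equal portions.
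3. Add PMA to one at the supplier's recommended concentration, commonly 25 to 50 µM. Add the same volume of solvent to the other.
4. Hold both in darkness for 10 minutes, mixing occasionally.
5. Expose both to blue light for about 15 minutes, or as the lamp requires, keeping them cool.
6. Pellet the cells, extract DNA identically, and amplify the 500 bp target in replicate.
7. Subtract the untreated Ct from the treated Ct to obtain ΔCt. The intact fraction is approximately 2^−(sample ΔCt − unheated ΔCt).

The unheated control should shift very little. The killed control defines the background, below which fractions cannot be resolved. Known mixtures of the two reveal whether the response is proportional.

Because a twofold loss moves Ct by just one cycle, small effects are best given as intervals. Heat can also kill without opening membranes, so any claim about the ability to grow requires colony counts.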